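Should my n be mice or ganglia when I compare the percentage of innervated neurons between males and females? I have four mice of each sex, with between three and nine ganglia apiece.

Use mice, so n is four per sex. Sex belongs to the animal, and ganglia from one mouse aren't independent.

Calculate one percentage per mouse by dividing its total innervated neurons by its total neurons counted, then compare the sexes with Welch's t test. Report the difference with its confidence interval, since four per group can only detect large effects. Avoid Mann-Whitney here, which reaches significance only if the groups don't overlap at all.

If neuron counts vary greatly, an alternative is a binomial mixed model with sex as a fixed effect and random effects for mouse and ganglion within mouse.

For the figure, show ganglia as small, faint dots and each mouse as a large one, giving both counts in the legend.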